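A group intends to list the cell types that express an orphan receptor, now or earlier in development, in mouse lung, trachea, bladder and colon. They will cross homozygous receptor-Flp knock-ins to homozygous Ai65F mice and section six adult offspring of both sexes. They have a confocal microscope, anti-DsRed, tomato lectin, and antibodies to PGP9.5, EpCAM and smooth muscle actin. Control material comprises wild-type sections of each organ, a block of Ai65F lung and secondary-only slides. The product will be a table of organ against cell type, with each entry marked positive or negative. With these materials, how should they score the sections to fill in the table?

Every offspring will carry one Flp allele and one reporter allele, so the six animals are genetically comparable, and permanent labelling suits a question about expression now or earlier. Wild-type sections reveal autofluorescence and nonspecific anti-DsRed binding in each organ, while secondary-only slides cover the detection reagents. The markers, together with morphology, can separate epithelium, nerves, smooth muscle and vessels, provided tomato lectin isn't read as exclusively endothelial or PGP9.5 as exclusively neuronal.

The harder step is getting from real tdTomato to Flp activity. A stop cassette can allow some expression without recombinase, and antibody amplification can make a faint leak look convincing. Wild-type tissue cannot reveal this because it has no tdTomato gene. Only the Ai65F block can, and that leaves lung standing in for all four organs.

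It can't safely do so. The reporter's promoter varies in strength among cell types, and escape from the stop cassette may vary too. Lung contains no detrusor, urothelium or enteric plexus, so a clean lung says little about any of them. If one of those populations leaks, it could be red in all six mice, of both sexes, and negative on every available control. That is only a risk, but it would produce a false entry indistinguishable from their best true ones. Brightness helps, though without a matched baseline it is a weak basis for a yes or no.

They should therefore add trachea, bladder and colon from a few age-matched Ai65F mice lacking Flp, stained and imaged alongside the experimental sections. The parental line can supply these, with its two reporter copies making a conservative control. Where the matching cell type is clean, they can score positive for reproducible tdTomato within identified cells in confocal stacks, and negative where none is detected. Where the control is also labelled, only signal clearly exceeding it in intensity or frequency counts, and anything else should be marked indeterminate. Lung can be scored that way now, but positive entries for the other three organs should wait for their own reporter-only sections.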